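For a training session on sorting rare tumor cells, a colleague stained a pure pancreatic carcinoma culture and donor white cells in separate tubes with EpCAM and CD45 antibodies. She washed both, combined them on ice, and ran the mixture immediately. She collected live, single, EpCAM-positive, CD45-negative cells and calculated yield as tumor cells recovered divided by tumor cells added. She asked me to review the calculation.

Calling her yield an undercount caused by CD45 gating would be a mistake. That loss occurs when tumor cells have acquired CD45, as they can from leukocyte vesicles in a patient's circulation or over hours of shared culture. Her cells came from a pure culture and met leukocytes only after staining and washing, moments before sorting. They had no opportunity to acquire CD45 before the antibody was applied. A lineage cocktail and additional collection tubes are unnecessary here. Her gate is appropriate, and the calculation stands as the yield for this practice mixture.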